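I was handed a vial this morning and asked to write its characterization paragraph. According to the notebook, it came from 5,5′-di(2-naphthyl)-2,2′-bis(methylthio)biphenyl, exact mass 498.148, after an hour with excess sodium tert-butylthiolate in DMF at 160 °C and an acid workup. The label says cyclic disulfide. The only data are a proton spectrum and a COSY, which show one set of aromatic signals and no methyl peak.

What actually supports two sulfurs? Nothing I have counts them. With this 2,2′ arrangement and such hot thiolate, my first candidate should be the dibenzothiophene, formed by losing one. It would give the same coupling network as the disulfide, and neither has SH protons. Copying the label could put my formula 32 mass units too high.

So I need an accurate mass, gently ionized, before I write anything. Subtracting 28.031, 30.047 and 62.019 from the precursor gives neutral targets of about 470.12 for dithiol, 468.10 for disulfide and 436.13 for dibenzothiophene. If I suspect sulfur is being lost in the source, I will request sulfur analysis too.

Meanwhile, I can use the COSY to help locate the meta-coupled protons beside the central bond, taking care over the narrow naphthyl signal. If they are strongly deshielded relative to comparable twisted biaryls, that suggests bay protons.

I know the closure is sparsely documented, so I will not relabel on expectation. I will also try borohydride on a little, which should reduce a disulfide and leave a dibenzothiophene alone.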